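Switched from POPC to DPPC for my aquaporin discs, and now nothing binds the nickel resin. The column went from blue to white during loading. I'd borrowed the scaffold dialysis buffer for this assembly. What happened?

Most likely EDTA in the borrowed buffer stripped the nickel. Standard scaffold buffer often contains 0.5 mM, and a large load can strip a small column. Blue turning white indicates metal loss, which DPPC wouldn't cause.

Check the recipe and save the flow-through, since your discs are probably there. Dialyze or desalt it into EDTA-free buffer. Wash the column with water, recharge with 100 mM nickel sulfate, rinse, equilibrate and reload. An EDTA-tolerant resin such as Ni Sepharose excel is an alternative.

If binding stays poor on blue resin, check for aggregation by SEC. DPPC needs assembly and detergent removal near its 41 °C transition, so a cold POPC protocol won't transfer. If your aquaporin can't tolerate that, try DMPC at about 24 °C.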